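Forty-eight plaques picked after three rounds of phage selection will almost certainly miss a very rare sugar-binding clone. Such clones may gain only modestly per round, possibly through weak binding and slow growth, and can need six rounds or more to turn up.

Marrow cultures also reward persistence. Granulocyte-monocyte progenitors give few dendritic cells at the standard one-week harvest, but peak in the third week, probably because of intervening developmental stages. In both procedures, custom calls a halt while the product is still building.

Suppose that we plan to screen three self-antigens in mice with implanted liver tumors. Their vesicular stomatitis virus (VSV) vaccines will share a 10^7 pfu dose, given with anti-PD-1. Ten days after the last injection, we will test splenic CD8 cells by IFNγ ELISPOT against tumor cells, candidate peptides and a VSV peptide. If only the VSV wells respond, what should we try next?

The halt here is timed for the positive control, and a fast control cannot show that slower responses have had long enough. Self-reactive cells may resemble the scarce phage or the unhurried progenitors, although no common mechanism is implied. Calling the screen negative could throw away a real antigen.

Responses to a VSV-encoded self-antigen can keep growing from day 10 to day 30, while antiviral kinetics would predict a fall. At a pooled dose, the early assay can miss them altogether. The timing comes from one antigen in one model, so use it as a first estimate.

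1. Repeat with mice preassigned to harvest about 30 days after the last dose. Start treatment early enough for controls to survive, and record deaths.
2. Include blockade-only mice and irrelevant-antigen vector controls matched for total dose and blockade.
3. Keep the original plating density, and add a lower one in case counts rise.
4. Retain candidates that exceed same-day vector controls, sampling later if they are borderline but rising.
5. Retest the others individually at 10^7 pfu, again at day 30, before dropping them.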